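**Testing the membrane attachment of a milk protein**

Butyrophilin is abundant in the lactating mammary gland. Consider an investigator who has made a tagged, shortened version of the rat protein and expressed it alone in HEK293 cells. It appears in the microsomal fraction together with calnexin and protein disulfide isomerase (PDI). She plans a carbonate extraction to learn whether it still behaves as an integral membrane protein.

The microsomes come from HEK293 cells, which make no casein. This matters because carbonate can mislead in the casein-filled organelles of lactating tissue. There it leaves some luminal protein with the membranes, even after flotation, and saponin in a neutral buffer that dissociates casein micelles extracts more completely. Expressing butyrophilin alone creates no such load of aggregated cargo, so the investigator can proceed with carbonate.

Dilute the microsomes into a large excess of fresh, ice-cold 0.1 M sodium carbonate containing protease inhibitors. Leave them on ice for 30 minutes, then centrifuge at 110,000 g for one hour at 4°C. Save the supernatant, rinse the pellet, and blot equal proportions of each. Process a second aliquot in neutral isotonic buffer for comparison.

Calnexin should stay in the carbonate pellet, while PDI should pass into the supernatant. If these controls behave, interpret the construct in the ordinary way. Retention alongside calnexin supports membrane integration, whereas release suggests a luminal, peripheral or weakly anchored protein.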